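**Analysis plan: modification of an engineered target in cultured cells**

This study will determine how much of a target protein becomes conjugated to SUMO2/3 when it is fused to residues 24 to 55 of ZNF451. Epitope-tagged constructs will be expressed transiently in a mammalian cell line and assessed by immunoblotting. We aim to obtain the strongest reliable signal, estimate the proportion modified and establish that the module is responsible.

**Primary condition.** The main estimate will come from cells given no proteasome inhibitor. MG132 is commonly added to preserve conjugates, but it can decrease modification by this module. The probable, unproven reason is that SUMO2/3 becomes trapped on other proteins, limiting a reaction that requires both a donor SUMO and a second SUMO bound to the E2.

**Inactive control.** Both SUMO-interacting motifs will be mutated, since a single mutant that appears nearly inactive in vitro can still function in cells.

**Procedure.**

1. The fusion, double mutant, unfused target and a noncleavable linear target-SUMO2 standard will be expressed for 24 to 48 hours.
2. A parallel fusion well will receive the SUMO E1 inhibitor ML792 at 5 µM for four hours. Only signal that disappears will be accepted as conjugate.
3. Cells will be lysed in cold Tris-buffered saline with 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide.
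4. Because whole lysates can conceal modification, epitope immunoprecipitates will be probed for the epitope and SUMO2/3.
5. We will calculate R as SUMO2/3 signal divided by epitope signal. R(sample)/R(standard) will be reported as an approximate modified fraction, biased upward by multiple SUMOs per molecule.

**Separate degradation test.** Cultures will receive vehicle, MG132 (20 µM, four hours), cycloheximide (30 µg/mL, begun 30 minutes earlier) or both drugs. We will measure R, total fusion, ubiquitin conjugates and free SUMO2/3, using a gel that retains small proteins. A joint fall in R and free SUMO with stable total fusion will suggest depletion. A hot SDS lysate will test for loss to the insoluble fraction.

**Decision rule.** Supporting evidence is narrow, laboratories disagree, and targets subject to SUMO-dependent degradation may accumulate with MG132. We will therefore adopt the inhibitor only if our own test shows a reproducible gain in signal.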